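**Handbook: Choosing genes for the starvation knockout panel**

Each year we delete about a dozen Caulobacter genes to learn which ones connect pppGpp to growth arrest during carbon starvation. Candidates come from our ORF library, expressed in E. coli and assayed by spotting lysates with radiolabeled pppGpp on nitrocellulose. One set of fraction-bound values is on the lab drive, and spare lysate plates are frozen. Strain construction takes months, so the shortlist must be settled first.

A lysate's pppGpp signal includes probe captured by GTP-binding proteins. Selective receptors can rank poorly against that background, so the existing scores may omit the genes most worth deleting.

1. Test empty vector, a GTPase and a known selective binder with and without 100 µM unlabeled GTP. Only the selective binder should hold its signal well. Titrate if necessary, because this dose is not an established optimum.
2. Reassay the entire library with GTP, because retesting only the leaders cannot recover overlooked genes.
3. Within each plate and condition, compute Z = (fraction bound − mean)/standard deviation. Omit added controls, which would distort the spread.
4. Retain genes exceeding 2.5 in either dataset, since GTP can erase real targets that bind both nucleotides.
5. Mark persistent or new hits as possibly selective, and examine their raw fractions, because tighter plates inflate Z.
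6. Obtain purified-protein binding and competition curves before building strains. Support for extra discoveries is limited, and resisting 100 µM GTP does not establish selectivity at the cell's millimolar levels.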